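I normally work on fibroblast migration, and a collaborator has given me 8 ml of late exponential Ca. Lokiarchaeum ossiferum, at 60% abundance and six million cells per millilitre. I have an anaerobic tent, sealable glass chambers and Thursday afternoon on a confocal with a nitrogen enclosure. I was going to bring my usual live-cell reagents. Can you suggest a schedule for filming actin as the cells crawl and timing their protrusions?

Before Thursday, read the label on your actin probe. You need SPY650-FastAct, the original with no X in its name. If you own SiR-actin or FastAct_X, expect almost nothing from it in Lokiarchaeum, however good your fibroblasts look.

At 9:00, working in the tent, mix 0.5 µl of stock with 500 µl of culture. Seal this and a probe-free sample in separate chambers. Use bare glass, since poly-L-lysine slows crawling and protrusions. Leave them until noon at the earliest, as quick mammalian incubations have not been validated for these cells.

In the afternoon, keep the stage anoxic and near 22 °C. Scan at 640 nm every 20 seconds, with just enough power to see protrusions. Check that neither the bacteria nor the probe-free cells fluoresce. In a spare stained aliquot, 100–250 ng/ml swinholide A should weaken the signal without erasing it.

Save half the session for differential interference contrast movies of the probe-free chamber, which supply your native rates. FastAct appears to slow extension about twofold, on limited evidence. Measure length change per minute on body-aligned kymographs from both chambers, and state your own ratio.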